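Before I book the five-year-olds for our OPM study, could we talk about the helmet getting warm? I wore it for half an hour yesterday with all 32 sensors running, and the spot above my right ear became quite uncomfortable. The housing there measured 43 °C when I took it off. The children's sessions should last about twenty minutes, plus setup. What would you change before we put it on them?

I'd add a gap between the sensors and scalp, improve the ventilation, and hold off booking until the helmet passes a longer heat test. The medical equipment standard IEC 60601-1 uses 43 °C as its ceiling for contact of ten minutes or more, and your housing was probably hotter before you removed it. For five-year-olds, who may not speak up, I'd aim for 37 to 38 °C at the skin and stop at 40 °C.

Start with the spot above your ear. The likeliest cause is a housing pressing where there is little hair, with neighbouring sensors or cables trapping heat. Swap that sensor with one from a cool position. If the heat follows it, take it out of use and contact the manufacturer. If it stays put, ease the fit, reroute the cables or empty an adjacent slot.

Give every housing a 3 to 5 mm standoff or a thin, sealed aerogel pad on the scalp side, which costs only a little signal. Leave the outer faces uncovered so heat can escape. If that isn't enough, duct in gentle airflow from a fan outside the shield, checking for vibration artefacts, or run fewer sensors. Unused ones must be powered down, since the heat comes mainly from their cell heaters.

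Twenty minutes plus setup could easily become forty, so test for an hour with everything fully warmed up. Use a dummy head first, then an adult, logging temperatures at the ears, crown and tightest contacts. Fibre optic probes are ideal because they can stay in during recordings. Use the children's actual helmet and posture, as a headrest can block ventilation.

On the day, do the familiarisation with an unpowered helmet, monitor the hottest positions, and have an adult beside the child who can remove it in seconds. Stop for any discomfort or tugging at the helmet, and check for redness afterwards. Send your safety lead yesterday's reading and the retest, and check whether your ethics approval needs amending.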